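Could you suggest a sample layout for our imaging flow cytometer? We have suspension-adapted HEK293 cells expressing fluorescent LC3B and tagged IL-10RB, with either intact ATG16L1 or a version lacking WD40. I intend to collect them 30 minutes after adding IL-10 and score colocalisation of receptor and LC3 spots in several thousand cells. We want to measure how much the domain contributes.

Add a bafilomycin A1 pretreatment to both lines, trying 75 nM for two hours and maintaining it throughout stimulation. Each cytometer image is still a snapshot, so a probably fleeting receptor–LC3 encounter will score near background however many cells you collect. Slowing turnover lets overlap build up, more so with intact ATG16L1. Do not omit the drug because it inhibits some other WD40-dependent processes, as this readout is revealed by it. These settings are only a starting point for your instrument, so confirm in a pilot that the two lines separate.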